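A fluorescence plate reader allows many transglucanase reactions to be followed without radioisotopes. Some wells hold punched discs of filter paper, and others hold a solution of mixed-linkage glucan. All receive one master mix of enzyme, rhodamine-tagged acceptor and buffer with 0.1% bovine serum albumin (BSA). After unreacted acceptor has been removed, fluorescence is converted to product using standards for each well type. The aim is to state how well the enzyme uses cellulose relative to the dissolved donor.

Standards correct for detection, but they cannot reveal enzyme stranded on a disc. Such binding is the probable reason why 0.1% BSA can give misleadingly low cellulose activity, however well the replicates agree. Raising BSA to roughly 3% can increase the disc signal markedly with little change in solution. Because the evidence is limited to one enzyme, establish the dose on the plate.

Assign seven columns to 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA. Include both donors and enzyme-free blanks in every column, and fix the loading at about 1 µl per milligram of paper.

Prepare a companion plate without acceptor, containing enzyme with and without discs at each BSA level. Keep it humid overnight, soak in buffer for about six hours, and test the liquid on the soluble donor. Recovery is the activity from disc wells divided by that from disc-free wells. An upward trend with BSA supports binding as the cause.

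Take the donor ratio from the first column where disc activity approaches its plateau, and quote that concentration. A ratio that keeps drifting across columns does not show donor preference.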